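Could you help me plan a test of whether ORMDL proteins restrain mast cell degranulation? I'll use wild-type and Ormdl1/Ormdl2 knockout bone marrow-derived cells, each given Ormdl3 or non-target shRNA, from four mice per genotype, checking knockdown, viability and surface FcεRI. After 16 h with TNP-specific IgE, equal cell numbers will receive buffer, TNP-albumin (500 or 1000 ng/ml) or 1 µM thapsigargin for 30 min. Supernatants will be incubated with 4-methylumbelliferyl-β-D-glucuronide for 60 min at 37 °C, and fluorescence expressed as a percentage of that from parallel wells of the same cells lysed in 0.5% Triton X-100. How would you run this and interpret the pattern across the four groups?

I'm measuring release of a preformed granule enzyme, so I first ask whether the groups could simply store different amounts. They could, but each is divided by its own lysate. A cell releasing 30 of 100 units and one releasing 60 of 200 both read 30%. Only a large shift into a non-releasable pool would distort that, and I have no particular reason to expect one.

Could the substrate run out, understating totals? Roughly 100 µM in 100 µL provides 10 nmol, while tens to hundreds of picomoles of product are readily measured. There is ample room to stay below 10% conversion, which a lysate dilution series will confirm. Degranulation largely finishes within 10 to 15 minutes, so 30 minutes captures its extent, although both antigen doses may be near plateau.

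I'd run it as planned, washing away unbound IgE, stimulating in calcium-containing buffer, then chilling and pelleting the cells. I'd assay at acidic pH with matched volumes and Triton, stop with alkaline buffer, and read near 365/450 nm. I'd report buffer release separately and compare shRNAs within each mouse.

With knockdown confirmed and viability and FcεRI comparable, higher percentage release supports ORMDL restraint. A rise with Ormdl3 knockdown that grows in the double knockout suggests overlapping functions, while a rise only with all three depleted suggests redundancy. Equal knockdown effects in both genotypes, with no knockout effect, implicate mainly ORMDL3. Enhancement with antigen alone points to receptor-proximal signalling, whereas enhancement with thapsigargin too points to calcium entry or later steps.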